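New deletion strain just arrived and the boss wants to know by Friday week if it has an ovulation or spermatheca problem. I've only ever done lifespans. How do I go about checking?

I'd count progeny, examine young adults by DIC, and film ovulations, all alongside N2 at 20°C. Check the strain's genotype first, because if it's balanced you'll need to pick homozygotes, usually those lacking the balancer's marker. If the plate is starved, chunk it and allow two or three days for healthy L4s.

As soon as you have L4s, put 10 to 15 per strain on individual plates. Transfer them daily for four days, as for a lifespan but without FUdR. Count unhatched eggs a day after each transfer and larvae the day after that. N2 gives roughly 250 to 300. Small broods and misshapen eggs are useful clues, though normal broods don't exclude a mild defect.

Pick extra L4s and examine 20 to 30 per strain 24 hours later, on 2% agarose pads at 40x or 60x. Follow the row of oocytes towards the vulva, and you'll find the spermatheca between the last oocyte and the first embryo. Frequently occupied spermathecae suggest an exit defect. Oocytes with massive DNA content, easiest to see with DAPI, suggest failed ovulation. Neatly stacked oocytes and an empty uterus suggest missing sperm, so test whether wild-type males restore fertility.

Film even if those counts are normal. A weak spermatheca can cope on the plate yet fail once the worm is held still, possibly because body movement helps push embryos out.

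For movies, immobilise day-one adults with 0.1 µm polystyrene beads on 10% agarose pads. If you have no beads, use 0.1% tricaine with 0.01% tetramisole for about 30 minutes. Avoid azide, which stops ovulation. Take a frame every one or two seconds for 45 minutes under dim light. Each arm normally ovulates about every 20 minutes, and transit takes a few minutes. Aim for ten animals per strain, scoring failed entry, severed oocytes, backward movement, failure to exit and time to exit.

Practise on N2 first, until nearly every transit succeeds, choosing an oocyte whose nucleus is fading, as it will ovulate within minutes. If filming proves difficult, abnormal brood counts or still images will give your boss a sound preliminary answer, but normal ones leave the question open. If only the movies are abnormal, report a defect under immobilisation. Outcross before attributing any defect to the deletion.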